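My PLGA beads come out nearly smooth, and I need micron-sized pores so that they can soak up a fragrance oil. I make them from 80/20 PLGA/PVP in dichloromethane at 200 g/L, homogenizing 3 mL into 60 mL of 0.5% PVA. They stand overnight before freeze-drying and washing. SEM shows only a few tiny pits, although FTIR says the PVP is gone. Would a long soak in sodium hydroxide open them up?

Cut the volume of polymer solution first. You are at 5% v/v relative to the bath, and pore size peaks around 2–2.5%. From about 3%, expect small pores or none, possibly because PVP escapes before the droplets harden. Etching will not reliably fix that, and five minutes can destroy the cores.

Use polymer solution volume = 0.02 × bath volume, which gives 1.2 mL for your 60 mL. Homogenize at 10,000–13,000 rpm for one minute, evaporate overnight at room temperature, freeze-dry and wash.

Don't cut back so far that you fall below dichloromethane's water solubility, roughly 1–1.5%. That sounds like a safe way to trap PVP, but at 1% the pores are submicron. The useful range sits somewhat above saturation.

The evidence for these limits is thin, and your polymer grade may shift them. Make batches with 0.9, 1.2, 1.5 and 1.8 mL, and measure several beads from each by SEM. If you need larger pores after that, keep the best ratio and raise the PVP fraction.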